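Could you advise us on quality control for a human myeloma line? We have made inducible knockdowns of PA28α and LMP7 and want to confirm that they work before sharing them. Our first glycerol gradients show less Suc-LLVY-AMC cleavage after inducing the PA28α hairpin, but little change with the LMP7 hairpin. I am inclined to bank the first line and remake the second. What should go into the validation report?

Keep both lines until you have blotted each for PA28 and LMP7. Standard β5 can replace LMP7 and cleave the same substrate, so your second knockdown may have worked. In myeloma cells, PA28α knockdown can also reduce LMP7 and doubly 19S-capped proteasomes, so the first line's decline need not reflect lost PA28 activation alone.

1. Establish references using parental, PA28-deficient and LMP7-deficient cells of this line. Findings are mixed across labs. Limited evidence suggests that PA28 loss hardly affects mouse macrophage gradients, while even the direction of the LMP7 effect is disputed, with no known explanation. Your cells need their own calibration, especially if they contain few immunoproteasomes.
2. Freeze and thaw the references and your induced and uninduced cultures in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol.
3. Probe every unfractionated lysate for LMP7 and PA28β. Add PA28α, since it is your target and PA28β may miss its selective loss. These bands decide whether each knockdown passes.
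4. Load equal protein onto 20–40% glycerol gradients containing ATP and magnesium, and spin for 20 hours at 280,000 g.
5. Incubate the fractions with about 100 μM Suc-LLVY-AMC for 30 minutes at 37°C. Find the control peak, expected around 31–33% glycerol, and report each summed peak divided by the control sum.
6. Choose acceptance limits from the separation between references and their replicate variation. An acute, partial knockdown may behave differently from a knockout.
7. Examine the candidate lines with core α-subunit blots, since fewer cores or inhibition can also reduce cleavage. Check assembly on native gels probed for α4, Rpt6 and PA28β.

If the LMP7 band is depleted, bank that line even with normal activity. If the other line has lost both PA28 and substantial activity, document any accompanying proteasome changes for its recipients.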